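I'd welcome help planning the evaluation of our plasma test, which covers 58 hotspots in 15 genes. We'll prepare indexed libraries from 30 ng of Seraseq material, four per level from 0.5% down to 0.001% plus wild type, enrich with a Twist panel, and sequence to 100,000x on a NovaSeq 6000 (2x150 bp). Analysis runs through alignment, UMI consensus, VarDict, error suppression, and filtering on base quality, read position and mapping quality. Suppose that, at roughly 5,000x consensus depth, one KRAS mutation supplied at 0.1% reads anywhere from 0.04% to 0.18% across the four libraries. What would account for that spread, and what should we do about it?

The percentages are best converted into molecules. Thirty nanograms contains roughly 9,000 haploid genomes, or nine mutant copies at 0.1%. At 5,000x consensus depth, about five should be seen, and 0.04% to 0.18% corresponds to two to nine. A Poisson count averaging five has a standard deviation of 2.2, so that range across four libraries is unremarkable.

If this reading proved wrong despite clean controls, the hidden step would be damage or early copying errors that survive consensus and imitate the mutation. To matter, they would need to contribute a couple of molecules per library, around 0.04%. Residual error after consensus and suppression is typically roughly 0.01% or lower, or at most half a molecule here. The wild-type libraries also examine the same substitution through the same workflow, so background that large would be unlikely to escape them. Nothing in the spread requires it.

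The variation is therefore best explained by sampling of very few molecules, and the pipeline needs no retuning. More sequencing will add little, since there are already about 20 reads per consensus molecule. Report mutant counts with confidence intervals, and set the detection limit from hit rates, with additional libraries near 0.1%. Requiring two mutant molecules would detect about 96% of such samples, and requiring three about 88%. Halving the roughly 45% coefficient of variation takes about 120 ng, with sequencing scaled accordingly. At 30 ng, a given mutation will usually be missed at 0.01% and almost always at 0.001%.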